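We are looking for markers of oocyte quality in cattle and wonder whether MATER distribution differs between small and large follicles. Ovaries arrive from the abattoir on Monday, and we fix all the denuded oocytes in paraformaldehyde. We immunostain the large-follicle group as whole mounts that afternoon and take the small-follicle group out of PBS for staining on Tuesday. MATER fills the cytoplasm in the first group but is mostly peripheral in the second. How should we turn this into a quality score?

The group with peripheral MATER is also the group that spent a night in PBS. In mouse oocytes fixed with paraformaldehyde, that delay alone can produce an artificial rim of lattice proteins, as can overnight antibody incubation. Your score might therefore report the staining day. Findings are mixed across labs, and cattle may behave differently, so test this first.

Divide each follicle class in two after 30 minutes in 4% paraformaldehyde. Permeabilize everything in 0.5% Triton X-100 for 30 minutes and wash in blocking buffer. Stain one half immediately, allowing an hour at room temperature for each antibody. Give the other half the same stain after a night in buffer.

Calculate mean cortical over mean interior fluorescence at the equator, avoiding saturation and excluding the nucleus. An increase with storage identifies an artifact. Check cryosections too, since bovine oocytes could need longer for antibody to enter.

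Build a score only if the follicle classes still differ when both are stained promptly and the sections agree. If Monday runs short, refrigerate the cells in buffer after the primary.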